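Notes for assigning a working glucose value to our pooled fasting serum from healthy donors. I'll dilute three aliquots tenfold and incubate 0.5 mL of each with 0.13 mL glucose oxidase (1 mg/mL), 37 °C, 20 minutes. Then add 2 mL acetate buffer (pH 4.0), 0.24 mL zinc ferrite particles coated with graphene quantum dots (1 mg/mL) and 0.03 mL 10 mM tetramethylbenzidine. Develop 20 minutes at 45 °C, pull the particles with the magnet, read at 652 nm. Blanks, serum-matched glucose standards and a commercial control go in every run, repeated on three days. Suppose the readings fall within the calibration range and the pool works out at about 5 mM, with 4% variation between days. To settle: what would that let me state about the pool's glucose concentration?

A 5 mM pool becomes 0.5 mM on dilution, so each tube receives 0.25 µmol of glucose. That can yield at most about 86 µM peroxide in the final 2.9 mL, against about 103 µM tetramethylbenzidine. Conversion need not be complete, because the standards undergo the same incubations and the readings fall within their range.

Other sugars could in principle add colour. However, glucose oxidase strongly prefers glucose, and free fructose, galactose and mannose in healthy fasting serum are present at only tens of micromolar or less. Shifting the result by even the 4% between-day variation would require 0.2 mM of glucose equivalents, more than these sugars would be likely to supply even if fully oxidised. The particles use peroxide and should generate little from sugars at pH 4, so this interference is negligible.

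Serum reductants such as urate and ascorbate could instead consume peroxide or bleach the blue product. Together they amount to roughly 0.3 to 0.4 mM, enough to cause a modest low bias against aqueous standards. With serum-matched standards of known total glucose, only the difference between the matrices matters, and that should be small for a healthy pool. The commercial control checks for remaining calibration bias.

Provided that control reads within its assigned range, the pool can be given a working glucose concentration of about 5 mM (90 mg/dL), with a between-day standard deviation of about 0.2 mM (CV 4%, three days). This is a normal fasting concentration and a sound in-house value by this method. The 4% describes precision and should not be presented as the total uncertainty of a certified reference value.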